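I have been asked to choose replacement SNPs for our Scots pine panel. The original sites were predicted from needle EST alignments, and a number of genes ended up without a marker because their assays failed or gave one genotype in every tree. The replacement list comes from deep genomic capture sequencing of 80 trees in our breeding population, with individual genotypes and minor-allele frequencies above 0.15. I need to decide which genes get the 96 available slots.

Monomorphic calls on an EST panel often arise when erroneous reads or a rare haplotype mimic a useful SNP. Other predictions from those reads share the weakness, so such contigs are poorer retries than contigs whose assays merely failed. That would matter if I were returning to the EST alignments. My replacements, however, were called independently from genomic DNA, and each already varies in the trees we breed. The old monomorphic calls give me no reason to demote them. I will rank both groups together by design score and take the best site in each of the top 96 genes.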